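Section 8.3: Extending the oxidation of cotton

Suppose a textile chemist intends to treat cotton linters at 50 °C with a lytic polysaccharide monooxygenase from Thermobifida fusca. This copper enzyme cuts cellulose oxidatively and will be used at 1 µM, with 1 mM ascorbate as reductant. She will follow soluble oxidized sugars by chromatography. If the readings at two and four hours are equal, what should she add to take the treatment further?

On microcrystalline cellulose at 50 °C, the related enzymes mgLPMO10 and ScLPMO10C stall for want of active enzyme. Extra ascorbate fails to revive them and reduces the benefit of fresh enzyme. If her cotton reaction behaves likewise, feeding it ascorbate would sacrifice product.

She should divide the well-mixed slurry into replicate tubes receiving buffer, enzyme, ascorbate or both, at the original doses and matched volumes. After 20 hours, she filters them and compares oxidized sugar gains over buffer. If nothing helps, she examines substrate, oxygen, pH, temperature and enzyme stock. Otherwise she adopts the best single addition, choosing both only if the pair wins.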